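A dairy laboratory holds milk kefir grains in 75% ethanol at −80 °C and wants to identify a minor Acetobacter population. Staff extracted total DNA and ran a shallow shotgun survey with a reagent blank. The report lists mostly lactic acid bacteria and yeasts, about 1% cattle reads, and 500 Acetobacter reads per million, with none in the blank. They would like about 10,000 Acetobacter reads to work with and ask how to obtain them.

Sequence the existing library to about 20 million reads. This figure follows from the way a sequencer samples DNA.

Let T, M and H be the amounts of target, other microbial and host DNA. The target's expected read share is T/(T + M + H). Removing every host molecule without losing anything else changes that to T/(T + M). Dividing the second expression by the first gives a gain of 1/(1 − h), where h is the original host fraction.

In raw milk, h typically exceeds 0.95, so the possible gain exceeds twentyfold. Selective host lysis is then worth trying first, even on ethanol-preserved material. In these grains, h is 0.01, and perfect host removal would give a gain of only about 1.01. Total extraction was therefore the right choice.

Expected target reads equal reads per million multiplied by depth in millions, so the required depth is 10,000/500, or 20 million. Map those reads to candidate genomes and select the one with the fewest SNPs per covered base. Subsample reads from a known Acetobacter isolate to check that this count gives enough resolution.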